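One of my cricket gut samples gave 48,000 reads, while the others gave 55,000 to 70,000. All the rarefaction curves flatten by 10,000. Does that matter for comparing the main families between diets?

No, that difference is fine, and you should keep the sample. A range of 48,000 to 70,000 reads is quite even for an amplicon run, and your lowest sample has nearly five times the depth at which the curves flatten. A family making up 1% of that library would still be represented by about 480 reads.

Sum the counts by family and convert them to proportions for plotting, showing individual crickets so that variation within each diet is visible. For an overall comparison, use Bray–Curtis distances with PERMANOVA, alongside a check that dispersion is similar between diets. To test particular families, give the raw counts to a method such as ANCOM-BC2 or ALDEx2, both of which handle unequal depth, and report adjusted p-values. There is no need to rarefy for those tests, although subsampling everything to 48,000 is reasonable if you also compare richness.

If crickets shared cages, account for cage in the analysis, since cage mates tend to share gut bacteria. In the methods, simply report the read range and that all curves levelled off by 10,000.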